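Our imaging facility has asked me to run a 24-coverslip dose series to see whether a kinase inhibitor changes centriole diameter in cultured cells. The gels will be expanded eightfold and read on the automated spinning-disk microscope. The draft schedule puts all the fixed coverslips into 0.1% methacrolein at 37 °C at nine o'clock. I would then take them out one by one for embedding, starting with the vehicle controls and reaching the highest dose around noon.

I can't use that bath as a waiting room. Centrioles expand properly after about 7–10 minutes in methacrolein, and longer exposure holds them back while the gel swells regardless. Twenty minutes would take off something like 15%, and my noon samples would be down by about a third. Since dose follows processing order, I would manufacture a convincing drug effect. Dividing by each gel's factor wouldn't remove it, and shuffling the order alone would still leave the sizes wrong.

So I will work in small batches with mixed doses and a vehicle control in each. Every coverslip gets eight timed minutes, followed immediately by three 5-minute PBS washes. I won't save effort by putting the anchor in the gel mix, because that risks broken tubulin staining.

Each batch then sets for an hour at 37 °C in PBS containing 34% sodium acrylate, 12% dimethylacrylamide, 10% acrylamide, 1% NaCl, 0.0001% bisacrylamide, 0.15% APS, and 0.15% TEMED. Denaturation needs its own timer, since overdoing it inflates the rings. I will allow 90 minutes at 85 °C in 50 mM Tris at pH 6.8 with 200 mM each of SDS and NaCl. After that I wash, swell, label, swell again, and measure each gel.

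The support for this timing is fairly thin, and our fixative and acrylate lot could shift it, so untreated spares go first. I will take about 20 end-on rings at a matched height and calculate local expansion as their mean diameter over an independent native diameter for that marker. I want that number to equal the gel factor, with unbroken rings and the right proportions between two concentric labels. If it misses, I will test 3, 7, 10, and 20 minutes before touching denaturation, and keep whichever condition best matches the gel. Only then will I commit the dose series.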